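When you search whole E. coli genomes for microcins with mean-pooled ESM-1b embeddings, cosine distance can leave a real family member outside the top five, whichever other microcin is the query. Relying on it can mean dismissing a genome that contains your target. In these searches, Manhattan or Euclidean distance recovers the target roughly nine times in ten. Results differ between labs, however, so check this on your own data.

The cause is unknown. Cosine discards vector length, which may carry useful information, but the failure could also be specific to certain targets or to how cosine is calculated.

Start by extracting open reading frames (ORFs) of 30–150 residues from all six frames, because gene callers can miss real microcins. Embed the ORFs and queries, then average over residues. For each query q and ORF x, compute Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, √Σ(qᵢ − xᵢ)², and sort ascending. Leave the vectors unnormalized, since Euclidean distance on unit-length vectors reproduces the cosine ranking. Use several queries, because some miss targets that others find.

To check the metric, record where known family members rank in a whole-genome background under both distances and under cosine distance (1 − similarity), excluding self-matches. Drop cosine if it alone leaves them outside the top five, and keep it if it retrieves them as reliably as the others. If all three fail, examine your ORF extraction and embeddings, and conclude nothing about absence. Let the same check choose the metric for other models, organisms or peptide families, where the advantage isn't established.

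If a model's vectors are unit-length by design, cosine and Euclidean distance succeed or fail together, so you still need the check. Cosine is enough when you only need to show presence and its hit is independently confirmed.

One way to shortlist candidates is to plot the 50 smallest distances per query and keep ORFs that rank in the top two for several queries, with a gap before the rest. Expect many hits to lack microcin features. Look for a 15–18-residue double-glycine-type leader, hydrophobic residues at −4, −7 and −12 from the cleavage site, and a nearby exporter.

For your search, rank by Manhattan or Euclidean distance on unnormalized vectors, and confirm that your exact pipeline retrieves known members from a whole genome before you report anything as not detected.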